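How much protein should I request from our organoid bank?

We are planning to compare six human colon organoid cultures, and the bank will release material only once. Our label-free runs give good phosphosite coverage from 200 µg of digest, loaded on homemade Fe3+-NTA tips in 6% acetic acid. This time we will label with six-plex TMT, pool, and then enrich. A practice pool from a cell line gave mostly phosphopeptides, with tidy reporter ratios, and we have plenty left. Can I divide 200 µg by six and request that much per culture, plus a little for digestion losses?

**Best answer**

Scaling from label-free runs is the normal way to budget, but it assumes that recovery stays the same after labeling. TMT-labeled phosphopeptides can run through Fe3+-NTA in buffers that retain unlabeled ones, including 6% acetic acid. TiO2 has the same weakness. Your practice run would not reveal this, because a small yield can be very pure, and all six channels are lost together.

Fix the loading first, then calculate the request.

1. Bring 250 µL of glacial acetic acid to 50 mL with water, adding no acetonitrile. This gives 0.5% acid at about pH 3.
2. Halve your desalted practice pool. Dissolve one half in this buffer and load it on a charged tip equilibrated in the same. Use 6% acid for the other half.
3. Wash with 1% trifluoroacetic acid in 80% acetonitrile, then with 0.5% acetic acid. Save the flow-through and washes.
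4. Elute with 200 mM ammonium dihydrogen phosphate and desalt. Compare phosphopeptide counts, specificity and precursor areas of shared peptides.
5. Dry and desalt the saved liquid from each half, then enrich it again in 0.5% acid. For each peptide, calculate E/(E+F), where E and F are its areas in the first and second eluates.
6. That fraction is optimistic, since it ignores material that never binds. For a one-time request, also obtain absolute recovery by comparing TMT-labeled standards added before and after enrichment. Measure your old workflow likewise with unlabeled standards.

Your required pool is **200 µg × unlabeled recovery ÷ labeled recovery**. Divide that by six and add your digestion allowance. If labeled recovery were half the unlabeled value, for example, you would need 400 µg in total.

There is no universal correction factor, and 0.5% has not been shown to be optimal, so finish the pilot before writing to the bank.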